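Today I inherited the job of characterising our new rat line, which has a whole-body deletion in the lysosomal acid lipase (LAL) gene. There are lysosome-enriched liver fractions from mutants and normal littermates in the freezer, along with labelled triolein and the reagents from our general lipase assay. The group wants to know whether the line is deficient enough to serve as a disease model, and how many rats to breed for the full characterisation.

Above all, I must put negatively charged phospholipid in the substrate. My habit would be to emulsify with phosphatidylcholine (PC) alone, but that leaves LAL underactive while other acid lipases carry on. A true null could look normal, and I might reject a good line however many rats I tested.

I will make one emulsion with 300 µM triolein, 45 µM PC/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. A second, with the same triolein and just 45 µM PC, will favour the other enzymes. I will dry each mixture, sonicate it in 100 mM sodium acetate at pH 4.5, and add 5% fatty-acid-free albumin.

Fatty livers fractionate badly, so I need to confirm lysosomal enrichment in both genotypes. Then I can mix equal volumes of substrate and sample, using 50 µg protein, for an hour at 37 °C. Triton X-100 suppresses activity, so every tube gets identical detergent.

For the pilot, each preparation meets both emulsions with vehicle, 20 µM Lalistat 2 to block LAL, or 20 µM orlistat to block lipases broadly. Vehicle minus Lalistat is my LAL estimate, and I will record the resistant rate separately in nmol per hour per mg.

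I expect the charged emulsion to pull the genotypes apart, Lalistat to leave nulls almost untouched, and orlistat to remove most activity everywhere. Matching totals on PC would not prove matching enzymes, since compensation or different fraction contents could also contribute.

For 80% power, I need about 16(SD/Δ)² + 1 rats per group, taking the standard deviation and difference from the charged emulsion. If Δ is tiny, I will revisit the emulsion or compare Lalistat-sensitive rates before breeding.

The evidence for near-normal knockout totals is thin and comes from mice, so my pilot must settle it for rats. I will not extend any residual activity to cholesteryl esters, where LAL is limiting.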